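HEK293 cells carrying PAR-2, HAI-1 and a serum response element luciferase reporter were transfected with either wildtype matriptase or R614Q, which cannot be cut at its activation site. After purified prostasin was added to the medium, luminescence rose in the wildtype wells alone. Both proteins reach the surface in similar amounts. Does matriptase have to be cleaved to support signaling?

Start from what produces the light. Signal requires both a competent matriptase and a productive encounter with prostasin, so a dark well can mean that either is missing.

Wildtype can convert to the fully active enzyme. R614Q remains a zymogen, roughly 30-fold weaker on peptide substrate, and may need its partner in the same membrane. Neither a wildtype response nor equal surface expression therefore shows that soluble prostasin can stimulate R614Q.

It follows that the cells should make the partner themselves:

1. Per well of a 24-well plate, cotransfect 100 ng each of full-length, membrane-anchored prostasin, matriptase, HAI-1 and PAR-2 plasmids, with 50 ng firefly and 20 ng Renilla reporters.
2. Change medium at 18 and 48 hours, serum-starve overnight, and measure R = firefly/Renilla.
3. Calculate induction = R(variant)/R(no matriptase) within each prostasin condition.

Expect R614Q to roughly match wildtype, making the original result a false negative. Inactive S238A prostasin, dead S805A matriptase and either protease alone should give background. Anchorage remains the likely rather than proven explanation, because dose and exposure time also change.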